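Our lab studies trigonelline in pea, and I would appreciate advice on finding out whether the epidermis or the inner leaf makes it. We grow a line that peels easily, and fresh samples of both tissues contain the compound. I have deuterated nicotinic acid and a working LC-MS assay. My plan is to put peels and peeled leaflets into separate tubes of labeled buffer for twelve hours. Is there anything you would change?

I would keep the leaves whole and feed them through their cut petioles. Lupin epidermis loses nearly all its alkaloids when incubated alone, which hides its activity. Pea may differ, so compare unlabeled trigonelline before and after soaking before trusting any peel incubation.

Sample fed leaves several times over a day, peeling and freezing at harvest. Look for the tissue that leads in labeled trigonelline per milligram and in 100 × labeled / (labeled + unlabeled). Measure labeled nicotinic acid to check for unequal supply, and seek independent support by imaging early samples with mass spectrometry.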